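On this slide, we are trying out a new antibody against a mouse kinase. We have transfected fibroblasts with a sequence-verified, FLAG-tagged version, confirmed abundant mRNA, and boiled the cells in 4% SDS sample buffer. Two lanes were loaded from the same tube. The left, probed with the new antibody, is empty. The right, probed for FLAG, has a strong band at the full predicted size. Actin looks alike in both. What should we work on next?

We should work on the antibody. When there is plenty of message and nothing detects the protein, I would first try adding 300 mM NaCl at lysis, since even strong SDS can leave a target behind. But look at the FLAG lane. It came from the same tube, so plenty of kinase was extracted and reached the membrane. We can therefore leave the lysis alone and do the ordinary checks. Confirm that the secondary matches the new primary, titrate the primary, and find out whether it recognizes denatured protein.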